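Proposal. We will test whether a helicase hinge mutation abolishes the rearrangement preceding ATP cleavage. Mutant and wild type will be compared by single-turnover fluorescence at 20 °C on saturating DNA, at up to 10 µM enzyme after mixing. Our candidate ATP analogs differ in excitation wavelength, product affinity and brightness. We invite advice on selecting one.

Review. Your conclusion would rest on a missing change in a composite signal. Totals can stay steady while one component changes greatly. Thawed cartilage microtissues, for example, can score as mostly viable with their entire surface dead, because interior cells dominate the count.

Here the other component actively opposes the one you want. Released diphosphate loses its fluorescence enhancement, which can cancel a small conformational rise. A mutant that simply holds product less tightly might thus appear unable to rearrange.

Please measure each diphosphate's Kd with both protein-DNA complexes. Among analogs that bind quickly and are cleaved, select one with both values well below 10 µM. At 1 µM, about 91% of product stays bound. Use no more than 2 µM nucleotide. Should the slow rise match cleavage measured by quench-flow, either event could be limiting. Include ATPγS with the same fluorophore, confirm negligible hydrolysis, and assign the rise to a pre-cleavage step only if it persists.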